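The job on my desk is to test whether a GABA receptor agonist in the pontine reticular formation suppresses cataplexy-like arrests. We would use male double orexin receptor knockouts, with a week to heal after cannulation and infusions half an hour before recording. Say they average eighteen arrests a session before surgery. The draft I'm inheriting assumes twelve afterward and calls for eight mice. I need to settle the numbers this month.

Twelve could be wildly optimistic. Cannulation and vehicle can cut arrests in these mice by around 95%, though that number rests on few events and the cause is unknown. I might have one arrest per session to suppress.

So I'll start with five consistent mice, recorded twice each preoperatively, after healing and after vehicle. Vehicle will supply both my planning rate and my comparator. If it leaves almost nothing, I'll reserve the cannulas for testing increases or their blockade, and study suppression intraperitoneally, where arrests remain frequent after saline.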